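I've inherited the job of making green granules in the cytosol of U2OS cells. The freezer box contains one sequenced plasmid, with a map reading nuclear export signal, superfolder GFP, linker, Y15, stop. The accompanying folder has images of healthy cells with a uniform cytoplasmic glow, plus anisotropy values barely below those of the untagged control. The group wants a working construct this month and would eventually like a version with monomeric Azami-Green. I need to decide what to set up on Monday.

Most people would start by transfecting more DNA, and I'm tempted. Expression is worth checking, but extra DNA would leave Y15 at the very end of the protein, where it can assemble badly. The nearly unchanged anisotropy fits that explanation.

So Monday is for cloning. I'll insert HA between Y15 and the stop codon, and also build a version that begins with Y15 and a short glycine linker. Both will keep the export signal, since these granules otherwise tend to be nuclear.

Nobody knows why the tail helps, and the support for it is slim. I'll therefore stick with HA and compare all three plasmids in equally bright cells, alongside untagged and central-proline controls. I'm looking for roughly halved anisotropy, puncta and protein that pellets after lysis.

I should warn the group about Azami-Green. Superfolder GFP's weak dimerization probably helps tie fibrils into granules, so a true monomer could cluster without looking any different. For that version, I'll co-express the tagged tetrameric form as a scaffold.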